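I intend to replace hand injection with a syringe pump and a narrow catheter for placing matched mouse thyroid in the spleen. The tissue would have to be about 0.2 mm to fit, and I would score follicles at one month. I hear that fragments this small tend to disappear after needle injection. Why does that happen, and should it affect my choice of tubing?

That observation comes from injecting tiny fragments through fine needles and 0.5–0.7 mm pieces, which survive, through wider ones. Size and bore change together, so the cause is uncertain. Cutting may ruin too many follicles, or fragments may shear, lodge in the needle or wash out. Your catheter could share the problem. Since labs also report differing outcomes, run equal masses of 0.2 and 0.7 mm pieces through one wide catheter, checking delivery on day one and follicles at four weeks. Begin with 0.7 mm pieces and tubing that matches a 20G needle's bore.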